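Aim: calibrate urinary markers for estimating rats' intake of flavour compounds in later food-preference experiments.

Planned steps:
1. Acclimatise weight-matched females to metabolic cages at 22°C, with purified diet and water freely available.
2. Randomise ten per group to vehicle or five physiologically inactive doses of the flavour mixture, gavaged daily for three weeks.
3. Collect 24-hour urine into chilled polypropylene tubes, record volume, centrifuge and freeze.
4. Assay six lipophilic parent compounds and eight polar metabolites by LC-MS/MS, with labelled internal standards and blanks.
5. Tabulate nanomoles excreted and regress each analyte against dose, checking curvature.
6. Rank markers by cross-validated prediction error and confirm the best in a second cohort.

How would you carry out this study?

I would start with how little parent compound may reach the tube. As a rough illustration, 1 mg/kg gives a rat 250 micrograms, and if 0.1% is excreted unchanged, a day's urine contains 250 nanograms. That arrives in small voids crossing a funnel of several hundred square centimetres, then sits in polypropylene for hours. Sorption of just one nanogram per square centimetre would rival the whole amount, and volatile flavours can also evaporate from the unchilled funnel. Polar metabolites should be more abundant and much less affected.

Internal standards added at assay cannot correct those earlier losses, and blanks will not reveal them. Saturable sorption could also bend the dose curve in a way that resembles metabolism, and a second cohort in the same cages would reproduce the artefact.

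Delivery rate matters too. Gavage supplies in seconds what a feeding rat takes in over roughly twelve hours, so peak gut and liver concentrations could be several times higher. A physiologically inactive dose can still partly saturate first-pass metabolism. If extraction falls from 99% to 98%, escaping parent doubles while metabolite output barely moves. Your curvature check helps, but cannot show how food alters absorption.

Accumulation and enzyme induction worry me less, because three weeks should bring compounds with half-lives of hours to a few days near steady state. Erratic collection losses should simply lower a marker's rank, and transfer from gavage can be tested in the second cohort.

Every ranking, however, rests on nanomoles, so does multiplying by volume actually remove scatter? It does when a rat excretes a set amount into a variable quantity of water. These matched rats share a diet and temperature, and a full day's collection averages out much of their drinking pattern, so there may be little dilution left to correct. Recorded volume meanwhile has its own error, from urine left or dried on that same funnel. Lipophilic parents can also diffuse back across the renal tubule, so their concentration may follow plasma levels and barely depend on flow. Multiplying by volume would then add noise and could demote a good marker. The polar metabolites are likelier to benefit, but perhaps only slightly, since differences in absorption and metabolism remain.

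I would run the study with two changes. The main one is to fit both concentration and amount against dose for each analyte in the same animals, keeping concentration unless amount convincingly lowers prediction error when rats are bootstrapped within dose groups. The other is to give the confirmation cohort measured doses in food.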